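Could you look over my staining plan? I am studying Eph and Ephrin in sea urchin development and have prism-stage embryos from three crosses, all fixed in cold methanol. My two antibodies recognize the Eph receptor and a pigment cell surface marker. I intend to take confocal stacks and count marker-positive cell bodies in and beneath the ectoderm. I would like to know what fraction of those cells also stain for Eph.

Your antibodies are against the receptor and the pigment cell marker, and both of those stain well after methanol. Fixation becomes a concern when someone maps the ligand, Ephrin, because most of its signal lies on thin basal projections of the ectoderm called cytonemes. Methanol and ordinary formaldehyde lose these, so that work calls for 20 minutes in formaldehyde buffered with PIPES, EGTA and magnesium, known as PEM. You are counting pigment cell bodies with no ligand stain, so use the embryos you have.

Rehydrate them into PBS, block, and apply both primary antibodies, followed by distinguishable secondaries and a nuclear dye. Include single stains to check bleed-through and a secondary-only sample to assess background. Collect stacks at constant settings, with sections close enough to separate neighboring cells.

Identify pigment cells in the marker channel first, using nuclei to avoid counting any twice. Then score each for Eph against a threshold chosen in advance. Calculate the positive fraction per embryo and summarize it by cross, treating the crosses as your biological replicates.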